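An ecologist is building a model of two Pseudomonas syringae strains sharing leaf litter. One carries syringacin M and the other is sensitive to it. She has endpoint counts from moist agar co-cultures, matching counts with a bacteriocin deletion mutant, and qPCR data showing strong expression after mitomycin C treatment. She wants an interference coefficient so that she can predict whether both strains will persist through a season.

Estimate the coefficient from mixtures that have grown together, dried together and then regrown on fresh medium. The reason follows from what produces a final count.

Let N be the established sensitive population, D the fraction surviving physical stress, and G its subsequent multiplication. Beside the mutant, the count is M = N × D × G. Beside the producer, it is P = N × D × G × B, where B is the factor by which the bacteriocin reduces the yield. If the other terms match, they cancel:

S = log10(M/P) = −log10(B).

B depends on protein outside the cells. With no known dedicated lysis gene, syringacin M probably remains inside however high transcription rises, leaving B near 1. The moist cultures would thus give the model a coefficient near zero. Drying frees the protein, and regrowth reveals its effect. Drying also lowers D, so both mixtures must undergo it.

To obtain M and P, wash overnight cultures, set them to OD600 0.01 and mix the sensitive strain 1:1 with each partner. Put 5 µL on 6 mm filter discs on King's B topped with 0.5% agar containing 1 mm-scale-even coverage of overlay, made to 1 mM CaCl₂. After 16 hours at 28°C, hold the discs for 4 hours at room temperature in an empty, open dish enclosed with saturated MgCl₂ (about 33% humidity). Leave controls of both mixtures undried. Transfer the discs unrinsed to fresh calcium overlays at 28°C, and count both strains selectively 48 hours after spotting.

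Check the assumptions with extra discs counted immediately before and after drying. Producers should decline roughly 100-fold and recover as well as the mutant. Adjust drying time if killing differs greatly. If S stays at zero, immunoblot cell-free washes of dried and undried discs for tagged protein.

Enter B = 10^(−S) per drying cycle, provisionally. Evidence is limited to one strain pair, and drying may also concentrate the protein or increase uptake, so check the value in litter.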